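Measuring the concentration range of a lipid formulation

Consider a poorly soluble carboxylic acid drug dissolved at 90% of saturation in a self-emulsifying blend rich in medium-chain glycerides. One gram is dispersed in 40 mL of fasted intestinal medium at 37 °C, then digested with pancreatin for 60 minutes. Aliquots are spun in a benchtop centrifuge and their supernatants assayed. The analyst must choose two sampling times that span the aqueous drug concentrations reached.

Sample immediately before adding enzyme for the maximum, and about 5 minutes afterwards for the minimum, inhibiting lipase at once. Undigested droplets remain in the supernatant, so nearly all the drug can initially count as aqueous. As digestion begins, drug can move into a transient dense oil and precipitate, then partly return. The endpoint may therefore lie far above the minimum. Keep the oil above the pellet out of the assayed supernatant. Because this pattern is documented for only one acid and its salts, confirm the timing with a pilot time course.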